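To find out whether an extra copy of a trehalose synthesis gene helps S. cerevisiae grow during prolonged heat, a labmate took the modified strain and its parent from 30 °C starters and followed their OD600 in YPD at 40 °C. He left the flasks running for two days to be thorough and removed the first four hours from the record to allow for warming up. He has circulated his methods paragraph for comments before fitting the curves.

Neither precaution makes this a test of sustained growth. A benefit may not surface until cells have spent a day or two dividing in the heat, conceivably because their original enzymes and lipids must first be diluted. Four hours allows little division, and a second day in spent medium adds little more. Overlapping curves would therefore leave his question open.

I recommend repeating the work with daily transfers. He should keep five independent colony lineages per strain at 40 °C, note their densities every 24 hours, and restart each in fresh YPD at OD600 0.1. The required inoculum equals 0.1 times the final volume, divided by the reading. Seven rounds is a sensible plan, with more if either strain has yet to settle. Little is known about how the delay varies between modifications, so he should judge settling from plotted trends rather than p values.

The revised methods should specify a two-sided Welch's t-test using each lineage's average over the last three rounds. If he still wants fitted growth rates, he can collect curves in a late round.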